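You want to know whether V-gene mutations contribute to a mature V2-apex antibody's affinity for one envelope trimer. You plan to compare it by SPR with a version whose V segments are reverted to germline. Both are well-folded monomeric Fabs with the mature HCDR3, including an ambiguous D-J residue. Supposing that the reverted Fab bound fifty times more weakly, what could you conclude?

Model answer: The reverted construct retains a feature of one selected lineage, and such leftovers can mislead when an individual represents a population. A mature junction residue may exaggerate how well vaccinees' precursors would bind, which is why a priming screen should use the residue commonest in unexposed repertoires.

That residue may be helping here too. However, the question concerns this antibody alone, and both Fabs share the junction, so the difference must come from the segments that were changed. No repertoire search is needed. Taken together, the V-gene mutations improve this antibody's affinity for this trimer about fiftyfold.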